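A hasty look at a mutant lamin sitting neatly at the nuclear rim would suggest that it assembles normally. From my reading, though, many lamins are held there both by joining a protein meshwork and by a lipid anchor. Poor assembly may show only once the anchor is removed. More generally, when two supports maintain one outcome, losing either can seem to cost nothing.

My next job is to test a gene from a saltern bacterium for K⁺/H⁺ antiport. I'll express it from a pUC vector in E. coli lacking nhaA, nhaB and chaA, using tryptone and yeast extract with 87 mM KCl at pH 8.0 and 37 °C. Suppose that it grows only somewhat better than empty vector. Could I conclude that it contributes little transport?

Turbidity is my version of rim localisation, since it shows that cells coped without showing how. The cloned antiporter corresponds to assembly, and the host's own alkali tolerance to the anchor. Added potassium lets this host grow at pH 8.0, probably through remaining transporters such as MdtM. A small advantage could therefore lead me to underrate a perfectly good antiporter.

Unlike the anchor, my second support isn't identified well enough to cut out, but I can withhold its potassium. I'll omit KCl and buffer at pH 8.0 with 100 mM HEPES–Tris, using no KOH or NaOH. I won't try pH 8.5 instead, since cells with real antiporters can fail there. At 24 hours, a known K⁺/H⁺ antiporter should have rescued growth, while empty vector and a Na⁺(Li⁺)-only antiporter should not. If those controls behave and my clone grows, I'll confirm transport in everted vesicles.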